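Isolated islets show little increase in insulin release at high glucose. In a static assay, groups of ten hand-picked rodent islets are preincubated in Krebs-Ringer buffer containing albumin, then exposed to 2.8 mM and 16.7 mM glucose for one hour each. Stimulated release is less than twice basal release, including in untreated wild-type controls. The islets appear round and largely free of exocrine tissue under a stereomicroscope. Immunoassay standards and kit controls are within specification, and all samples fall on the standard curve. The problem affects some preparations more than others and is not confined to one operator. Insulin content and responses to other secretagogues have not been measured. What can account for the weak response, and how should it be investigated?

My best bet is high basal release from islets stressed during isolation, which can still look round and clean. Check your absolute values, since high basal and low stimulated release point to different causes.

1. Overdigestion or inadequate recovery makes islets leak. Titrate each collagenase lot, shorten digestion, and rest islets overnight in RPMI with 10% serum.
2. Carryover or rough transfers inflate basal release. Preincubate for an hour in 2.8 mM glucose with one buffer change, and transfer gently in minimal volume.
3. Faulty buffer blunts stimulation. Make it fresh with 2.5 mM calcium, HEPES and 0.1% BSA, and confirm pH 7.4 at 37°C.
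4. Hypoxia impairs large or crowded islets. Choose matched, medium-sized ones without dark centers.

Next time, split one preparation between same-day and overnight testing in triplicate. Follow high glucose with 30 mM KCl in low glucose, then extract with acid ethanol for insulin content.

Basal release well above about 1% of content per hour suggests leakage or carryover. A good KCl response with a poor glucose response implicates metabolism, while failure of both suggests missing calcium or general damage. Low content suggests degranulation. Healthy islets usually give at least threefold stimulation.

If it remains unclear, stain for viability and test another laboratory's working islets in your buffer to separate isolation from assay problems.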